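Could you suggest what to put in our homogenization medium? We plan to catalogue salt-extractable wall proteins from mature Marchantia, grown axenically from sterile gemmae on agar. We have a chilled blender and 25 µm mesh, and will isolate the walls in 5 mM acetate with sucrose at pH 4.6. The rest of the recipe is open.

Microbial proteins are the usual concern with a mat-forming plant, but your axenic cultures take care of that. I'd think more about disrupting living tissue at low pH. Disruption lets oxidizing enzymes turn phenolics into compounds that stick to proteins, and the customary thiol protectants are largely protonated, and so sluggish, in acid.

That is probably why mature Marchantia walls give very dark extracts with DTT alone, although the plant's total phenolics resemble those of a trouble-free grass. Your catalogue could omit proteins simply because they were modified during isolation, and gel filtration won't clear the pigment later.

Put 0.4 M sucrose and about 1% polyvinylpolypyrrolidone in your acetate. Immediately before blending, add protease inhibitors, 20 mM DTT and 10 mM TCEP, which keeps its reducing power in acid. Correct the pH to 4.6, as TCEP hydrochloride will pull it down. Expect light brown extracts, and keep both reductants, because TCEP alone is unproven here.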